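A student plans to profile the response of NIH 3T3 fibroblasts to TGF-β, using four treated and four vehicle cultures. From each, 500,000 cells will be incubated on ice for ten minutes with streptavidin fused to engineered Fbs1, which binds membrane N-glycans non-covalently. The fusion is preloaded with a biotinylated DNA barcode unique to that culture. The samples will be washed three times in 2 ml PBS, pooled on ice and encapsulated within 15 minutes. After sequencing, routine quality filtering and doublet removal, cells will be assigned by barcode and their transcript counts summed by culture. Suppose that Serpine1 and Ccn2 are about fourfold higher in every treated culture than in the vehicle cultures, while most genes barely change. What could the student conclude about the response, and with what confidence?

The student could conclude with good confidence that TGF-β raises Serpine1 and Ccn2 transcripts about fourfold in these cells, at the dose and time tested, against a largely unchanged background.

Both genes are classic targets of TGF-β signalling through Smad proteins, so the result makes biological sense. It appears in all four treated cultures, and summing counts by culture correctly makes the culture the unit of replication. Pooling also means that both groups share the same encapsulation and library preparation, while the stability of most genes argues against a normalisation artefact.

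Because the tag binds non-covalently, one might wonder whether barcodes move between cells after pooling. To cause misassignment, a foreign barcode would have to outnumber a cell's own. That is unlikely here, since three washes remove most free reagent, biotin stays tightly bound to streptavidin, and the multivalent fusion has only 15 minutes on ice to detach and rebind. Any stray tags would be spread across the pool as low background. Even occasional misassignment would mix treated with vehicle cells and shrink the difference, so it could not explain this induction.

The student should report fold changes, confidence intervals and adjusted P values from a pseudobulk analysis in DESeq2 or edgeR, with four replicates per group. A consistent fourfold rise in these readily detected genes should be clearly significant.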